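When is it safe to call a result negative? In mice given a viral vaccine carrying a tumour self-antigen, killer T cells may be undetectable at ten days, around the antiviral peak, yet evident at a month. Scarce precursor cells are one possible reason. In general, a clock set by the quickest responders cannot distinguish those that never respond from those that have yet to.

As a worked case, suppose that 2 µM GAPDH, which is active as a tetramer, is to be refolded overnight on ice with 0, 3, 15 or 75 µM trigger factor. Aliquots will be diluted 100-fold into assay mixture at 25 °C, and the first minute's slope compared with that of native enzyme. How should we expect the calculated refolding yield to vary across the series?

Native enzyme, like the antiviral response, is at full strength when the reading is taken. The 75 µM sample, like the antitumour response, is still developing. Its yield will be understated the most, and the series may suggest that abundant chaperone blocks folding.

The analogy cannot supply the reason, which is particular to these proteins. Subunits can reach an almost native state on trigger factor, but must leave it and join together to work. Even after dilution, 0.75 µM chaperone remains, enough to rebind most monomers if the dissociation constant is 0.3 µM. Assembly can consequently drag on for ten minutes or longer.

Use the 75 µM sample to set the duration, beginning with 30–60 minutes of readings 10–15 seconds apart and enough substrate to outlast the lag. When each trace has stopped accelerating, fit its steepest linear portion. Percent yield is 100 × (that slope − blank slope)/(steepest native slope − blank slope).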